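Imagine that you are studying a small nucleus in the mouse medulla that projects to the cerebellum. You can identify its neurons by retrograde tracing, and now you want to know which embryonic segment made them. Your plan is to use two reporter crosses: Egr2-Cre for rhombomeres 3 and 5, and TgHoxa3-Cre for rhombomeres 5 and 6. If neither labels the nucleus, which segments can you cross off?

You cannot cross off r6. Although TgHoxa3-Cre is called an r5/r6 driver, it recombines only a portion of r6 at E11.5. MafB-Cre recombines all of it. Among dB2 neurons, an entire group escapes the first line, and you should be prepared for the same in your nucleus.

So add MafB-Cre, breeding each driver separately to the same nuclear reporter. Examine embryos when your neurons are specified, with Hoxb4 staining to show where r6 meets r7. Then score the labeled fraction of your neurons in each animal.

One way to narrow the origin is to read the three lines together. Labeling by all three indicates r5. Labeling by both r5/r6 lines without Egr2-Cre indicates rostral r6. Labeling by MafB-Cre alone points toward caudal r6, an assignment you can make after excluding spread into r7 and late Cre expression in those neurons.

If you cannot obtain MafB-Cre, report caudal r6 as untested. Otherwise, run the third cross, and reject r5/r6 only if the nucleus stays unlabeled with full coverage confirmed.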